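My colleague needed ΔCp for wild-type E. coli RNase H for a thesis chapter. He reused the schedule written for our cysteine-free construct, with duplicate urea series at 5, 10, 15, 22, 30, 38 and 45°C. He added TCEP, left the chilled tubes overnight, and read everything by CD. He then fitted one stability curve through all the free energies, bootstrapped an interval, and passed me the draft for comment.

The bench work is sound, but the 5 and 10°C values should not have entered the fit untested. Unlike the cysteine-free construct, the wild type has an apparent ΔG that stops falling below about 15°C. One cysteine is required for this, for reasons still unsettled, and neither reductant nor an overnight wait removes it. A curve forced through those high values is too shallow, so ΔCp comes out low. Bootstrapping cannot warn him, because every resample shares the bias.

Fortunately, he has five temperatures left without them. I would ask him to fit 15 through 45°C to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using kelvin, and overlay the two omitted temperatures on the extrapolation. A systematic excess beyond replicate scatter and prediction error justifies excluding them.

He should also tabulate ΔCp with the fit starting at 5, 10, 15 and 22°C. A plateau should make the estimate climb and then steady. The chapter should give that steady value, name the cutoff, and show the excluded points.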